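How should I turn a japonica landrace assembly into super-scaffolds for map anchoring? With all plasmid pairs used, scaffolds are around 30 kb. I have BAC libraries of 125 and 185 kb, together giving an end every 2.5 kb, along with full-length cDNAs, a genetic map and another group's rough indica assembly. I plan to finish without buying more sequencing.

Best answer: You have nothing between short pieces and very long links. Links like that leapfrog the nearest pieces, so a single region can be built as several intermeshed chains, each padded with gaps where the others belong.

Your BACs connect every fourth to sixth scaffold. Used now, even at that density, they can leave a rice assembly approaching twice its proper length. Don't assume a global solver will rescue the order, since the scatter in insert size is comparable to a whole scaffold.

Make the intermediate joins first, which the indica assembly lets you do for free. Rough is fine, because it will mostly be broken in different places from yours. Align the two, choose an identity cutoff from single-copy sequence, and chain hits into unique anchors, allowing small gaps for polymorphic repeats. Join your scaffolds where they sit consecutively on one indica scaffold, with two pieces of evidence each. Use its order, orientation and approximate gaps, but never its bases, or you will corrupt your polymorphisms. Check collinearity against the map. Then add the 125 kb library, followed by the 185 kb library, and anchor.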